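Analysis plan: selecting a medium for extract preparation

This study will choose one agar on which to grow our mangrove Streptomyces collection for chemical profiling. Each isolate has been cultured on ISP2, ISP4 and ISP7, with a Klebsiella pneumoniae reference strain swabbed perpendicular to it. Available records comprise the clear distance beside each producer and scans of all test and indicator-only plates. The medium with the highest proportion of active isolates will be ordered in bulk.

Before ranking media, we will rescore the scans from end to end. Klebsiella can grow beside a producer yet be inhibited farther out, as has been seen on ISP7, so counting gaps could favor the wrong medium.

Each streak will be compared with evenly grown controls on the same agar. Clearing or thinning beyond control variation will count at any position, with distant effects confirmed using fresh inoculum. Only streaks matching controls throughout will count as negative, and uneven controls will trigger a repeat. Media will then be ranked by active isolates divided by isolates tested.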